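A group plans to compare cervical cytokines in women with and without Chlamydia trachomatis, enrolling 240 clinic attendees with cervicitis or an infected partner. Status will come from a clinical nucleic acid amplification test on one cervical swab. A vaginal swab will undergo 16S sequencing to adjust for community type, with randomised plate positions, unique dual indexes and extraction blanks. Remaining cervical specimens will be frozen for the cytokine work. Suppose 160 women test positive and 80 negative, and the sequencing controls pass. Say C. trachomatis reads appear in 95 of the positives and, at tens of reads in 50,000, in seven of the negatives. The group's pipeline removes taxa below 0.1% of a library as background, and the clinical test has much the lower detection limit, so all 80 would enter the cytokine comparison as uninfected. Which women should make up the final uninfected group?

The clinical test's lower detection limit applies to whatever reached its tube. A single cervical swab can sample poorly, or miss an infection shedding mainly from the urethra, and the sequencing used a different swab. With two thirds of these women testing positive, even a modest miss rate would put several infections among the negatives.

Could the seven signals have leaked from other samples? Unique dual indexes make misassignment rare, the blanks pass, and C. trachomatis is not a typical reagent contaminant. Transfer between wells remains possible, but it needs a rich source. This organism is so scarce that 65 known positives gave no reads at all. Even if a neighbour were 1% chlamydia and supplied 1% of a library, it would contribute only five reads in 50,000. Getting tens of reads seven times, while sparing the blanks, seems unlikely. Nor does the 0.1% filter settle anything, since it discards anything under fifty reads regardless of origin. On a swab carrying a hundred million bacteria, twenty reads could represent tens of thousands of organisms.

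If the seven are real, they are probably not alone. Sequencing found only 95 of 160 known infections, about 60%, so seven detections suggest around twelve missed infections, and more if those carry lighter loads. That would make the cervical swab about 93% sensitive, which is entirely plausible. Twelve infected women among 80 controls would shrink a mean cytokine difference by about 15% if they resembled the other cases. Dropping only the seven would leave perhaps five behind.

I think most of the seven are infected, though reads alone cannot diagnose any one woman. Before anyone sees the cytokines, I would test the vaginal extracts of all 80 with a sensitive, specific amplification assay against a different chlamydial target. The uninfected group should be the women negative on both that assay and the clinical test, with discordant women set aside. I expect about 68 to remain, give or take several.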